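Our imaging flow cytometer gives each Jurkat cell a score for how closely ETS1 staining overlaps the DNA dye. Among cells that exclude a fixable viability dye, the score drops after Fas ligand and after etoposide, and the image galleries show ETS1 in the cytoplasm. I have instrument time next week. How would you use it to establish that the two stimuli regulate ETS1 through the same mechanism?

Most people would collect more events and add a death inhibitor. Neither separates selective export from wholesale release, which can be equally reproducible and equally inhibitable. Your viability gate only checks the plasma membrane.

Add an antibody against a similarly sized nuclear relative, such as FLI1, to every sample. Using nuclear and cytoplasmic masks, calculate each protein's background-corrected cytoplasmic fraction and compare it with untreated replicates. Decide separately for Fas ligand and etoposide, since they may differ. ETS1 shifting alone indicates selectivity relative to FLI1. A stimulus that shifts both does not support ETS1-specific regulation.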